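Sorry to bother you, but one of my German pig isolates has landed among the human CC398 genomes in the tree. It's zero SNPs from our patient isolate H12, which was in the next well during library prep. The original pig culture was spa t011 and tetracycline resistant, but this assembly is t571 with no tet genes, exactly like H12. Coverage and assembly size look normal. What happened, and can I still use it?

You've almost certainly sequenced H12 twice, so don't use this assembly as the pig isolate. Most likely H12's DNA went into both wells, or a label or sample sheet entry was duplicated. Carryover into a failed pig library is also possible. Transmission wouldn't explain the disagreement with your original typing, and a simple swap would have left H12 looking like the pig isolate.

1. Check the sample sheet, indexes and FASTQ checksums. If a file was duplicated or misassigned, the correct reads may be recoverable.

2. Map the raw reads against tet(M) and look for minority alleles. A trace of pig strain suggests contamination, whereas none suggests outright substitution.

3. Restreak the original stock, confirm t011 and tetracycline resistance, and sequence a fresh extraction from one colony. Spa typing the old DNA will show whether the error came before library prep.

4. If the stock is also t571 and susceptible, go back to an earlier stock or the primary culture. If none survives, drop the isolate.

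Meanwhile, rebuild the tree without it and record why. H12 can stay if it matches its own earlier typing. Compare the rest of the plate with your typing records too, especially neighbouring wells, in case the slip affected more than one sample.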